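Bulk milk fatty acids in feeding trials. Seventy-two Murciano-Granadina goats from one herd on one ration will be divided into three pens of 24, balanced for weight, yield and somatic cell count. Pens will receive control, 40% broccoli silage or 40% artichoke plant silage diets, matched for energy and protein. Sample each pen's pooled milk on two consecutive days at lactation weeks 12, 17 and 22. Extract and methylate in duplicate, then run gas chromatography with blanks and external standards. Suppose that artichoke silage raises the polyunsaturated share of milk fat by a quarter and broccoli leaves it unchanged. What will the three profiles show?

If the profiles misled despite clean blanks, good standards and agreeing duplicates, the fault would probably precede extraction. One candidate is the pen, since each diet has only one and repeated pooled samples cannot separate pen from diet. To erase the effect, however, something peculiar to the artichoke pen would have to lower its polyunsaturated share by a fifth across ten weeks. That is unlikely with balanced groups of 24 goats from one herd, and lactation stage advances in all pens together.

Another candidate is sample handling, which external standards never experience. Creaming changes how much fat is collected but scarcely changes its composition. Oxidation preferentially removes polyunsaturates, but losses should be small with ordinary cold storage, and similar proportional losses would preserve the ratios between pens.

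The artichoke profile should therefore show a polyunsaturated share about 1.25 times the control at each sampling week, for example 5% against 4%, with a small compensating fall in the remaining fatty acids combined. The broccoli pen's polyunsaturated share should track the control, although all three may drift as lactation advances.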